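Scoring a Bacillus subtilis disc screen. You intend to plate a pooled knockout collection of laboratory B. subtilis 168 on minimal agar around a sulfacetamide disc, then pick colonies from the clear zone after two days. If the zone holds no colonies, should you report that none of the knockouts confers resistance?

Treat that reading as inconclusive. In laboratory E. coli on supplemented M63, sulfonamide-resistant colonies appear late, and plates are given a week. Bacillus may need extra time too, so check. Keep triplicate library and parent-only plates from drying, photograph them daily from day two through day seven, and count colonies inside the 48-hour zone edge. If both sets stay empty or become overgrown, slow mutants remain possible. Early library colonies with no later excess justify 48 hours. If late library colonies clearly outnumber those on controls, score when the excess plateaus and retest them.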